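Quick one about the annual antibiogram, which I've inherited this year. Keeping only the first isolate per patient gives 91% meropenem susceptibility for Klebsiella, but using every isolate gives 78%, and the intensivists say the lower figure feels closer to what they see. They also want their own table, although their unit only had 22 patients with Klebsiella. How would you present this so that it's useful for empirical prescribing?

I'd keep 91% as the headline and give the intensivists a separate, clearly labelled supplement. First isolate per patient is the CLSI M39 approach and best reflects a new presentation. Counting everything overweights repeatedly cultured patients, but the intensivists have a point, because first isolates miss resistance acquired later.

1. Pool two or three years for the ICU table to pass the recommended minimum of 30 isolates, checking that no outbreak dominates. Deduplicate within ICU samples so that earlier ward cultures don't exclude patients.
2. Show denominators and confidence intervals. For example, 20 of 22 is 91%, but the interval is roughly 72 to 97%. If older data aren't available, combine the unit's Enterobacterales.
3. Split the hospital data into early and later samples, such as days 1 to 3 versus day 4 onwards, taking each patient's first isolate in each group.
4. Replace the 78% with the percentage of Klebsiella patients who ever had a resistant isolate, which captures later resistance while counting everyone once.

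Before drafting, list who contributed the resistant repeats. If a few long-stay patients explain the gap, show the intensivists, and tell infection control about any clustering.

Under the table, advise prescribers that previous resistant isolates, known colonisation and recent carbapenem exposure take precedence over these percentages.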